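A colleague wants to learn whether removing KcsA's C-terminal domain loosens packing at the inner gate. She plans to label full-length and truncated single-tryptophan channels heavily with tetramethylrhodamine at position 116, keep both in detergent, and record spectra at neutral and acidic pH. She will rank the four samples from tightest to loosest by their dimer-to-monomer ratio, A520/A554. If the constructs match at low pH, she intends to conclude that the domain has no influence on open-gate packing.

She should judge proximity by fluorescence anisotropy and keep A520/A554 only as a marker of state. In this labeled variant, H-dimer absorbance increases when acid opens the gate and separates the sites, so her ranking would place an open gate among the tightest. Any inference about the domain would inherit that error. Truncation also leaves low-pH dimer formation essentially unchanged, but since stacking depends on alignment as well as contact, matching ratios cannot demonstrate matching separation.

For each construct, she needs a heavy preparation, matched between constructs at about 0.4–0.6 dyes per subunit, and a sparse one near 0.05. At each pH, she should find how far the heavy sample's anisotropy lies below its own sparse control. This shortfall reflects homo-FRET, energy passing among identical dyes, and diminishes with separation. She must confirm that lifetimes agree across the samples being compared, since shorter-lived fluorescence is also more polarized. Actual distances would require a model of dimers and mixed labeling.

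I recommend going ahead with the packing comparison rebuilt around those anisotropy shortfalls.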